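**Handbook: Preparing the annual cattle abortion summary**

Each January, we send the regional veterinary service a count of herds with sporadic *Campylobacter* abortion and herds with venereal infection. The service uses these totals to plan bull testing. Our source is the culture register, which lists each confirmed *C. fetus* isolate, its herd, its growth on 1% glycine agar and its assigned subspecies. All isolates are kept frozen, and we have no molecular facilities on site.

1. Reopen every subsp. *fetus* entry based on 1% glycine. Subsp. *venerealis*, including biovar intermedius, can tolerate 1.1%, so venereal herds may be undercounted.
2. Retest on 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine to locate each isolate's limit.
3. Include genetically typed *fetus*, *venerealis* and intermedius controls, because the cutoff has limited validation. All must grow without glycine, and only *fetus* above 1.1%.
4. Count an isolate as presumptive *fetus* only if it grows above 1.1%. Refer the others for genetic typing before finalizing totals, because venereal infection is notifiable.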